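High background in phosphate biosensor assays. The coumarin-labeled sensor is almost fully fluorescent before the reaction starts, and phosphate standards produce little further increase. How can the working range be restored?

The sensor is most likely already saturated with contaminating phosphate. Coumarin-labeled phosphate binding protein (MDCC-PBP) has a dissociation constant of roughly 0.1 µM, so a few micromolar phosphate can consume its whole range.

Add a phosphate mop of about 200 µM 7-methylguanosine and 0.1 to 0.5 units per mL purine nucleoside phosphorylase, and allow 15 to 30 minutes. Falling fluorescence confirms the diagnosis. For measurements, reduce the phosphorylase to around 0.01 to 0.05 units per mL and check that the signal from a phosphate spike decays much more slowly than the reaction. Slow assays may need the mop omitted.

Find the source by adding each component separately to sensor in clean buffer. ATP is a usual culprit, since 1% contamination in 500 µM ATP contributes 5 µM phosphate. Use fresh or mopped nucleotide, desalt proteins exposed to phosphate, work in plasticware and keep pH electrodes out of buffer stocks. Soak stopped-flow syringes and lines with mop before use.

If fluorescence stays high, lower the detector voltage to exclude saturation, then gel filter the sensor to remove free dye. A good batch brightens severalfold with excess phosphate, and one that still fails should be replaced. Finally, recalibrate with about 5 to 10 µM sensor, keeping total phosphate below half that concentration.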